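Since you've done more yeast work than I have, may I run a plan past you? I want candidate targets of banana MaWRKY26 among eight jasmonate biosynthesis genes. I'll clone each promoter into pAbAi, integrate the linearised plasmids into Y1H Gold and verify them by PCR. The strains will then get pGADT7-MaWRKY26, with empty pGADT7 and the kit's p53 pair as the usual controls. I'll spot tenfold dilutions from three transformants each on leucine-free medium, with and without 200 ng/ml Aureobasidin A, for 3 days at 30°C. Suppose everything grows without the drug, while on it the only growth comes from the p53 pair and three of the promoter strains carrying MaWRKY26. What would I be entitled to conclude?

Growth on Aureobasidin A requires enough expression of the resistance gene, so the question is what else could provide it. The promoter inserts are the first suspects, because yeast transcription factors can recognise plant DNA and activate the reporter unaided. That would, however, also rescue the same bait strain carrying empty pGADT7. Those controls fail to grow at 200 ng/ml, so background activation is insufficient here. They also show that the Gal4 activation domain, leucine selection and integrated vector do not confer resistance themselves.

The prey could conceivably increase drug tolerance generally, or act on the reporter's shared vector sequence. Either effect should tend to rescue all eight strains, yet five stay sensitive with the same prey. A small general effect might tip over a bait already close to resistance, but complete absence of empty-vector growth, even in the densest spots, makes that a less likely explanation than promoter recognition. Heavy inocula and spontaneous resistance are likewise poor explanations for prey-dependent growth across dilutions and three transformants.

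The drug dose matters more for the negatives. Promoters differ in basal activity, and a single concentration can hide a weak interaction, as can an unfavourable site position or a missing plant cofactor. Growth without the drug shows that those strains are viable, but not that binding would have been detected.

The justified conclusion is that MaWRKY26 activates reporters driven by these three promoter fragments in yeast, most likely by binding them, making the three genes sound candidate targets. The other five show no detectable interaction under these conditions and are not excluded. The result does not establish occupancy in banana, or whether native MaWRKY26 activates or represses, since the fusion supplies its own activation domain. W-box mutations and gel shifts would test direct binding, and a plant reporter assay or ChIP-qPCR would address regulation or occupancy.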